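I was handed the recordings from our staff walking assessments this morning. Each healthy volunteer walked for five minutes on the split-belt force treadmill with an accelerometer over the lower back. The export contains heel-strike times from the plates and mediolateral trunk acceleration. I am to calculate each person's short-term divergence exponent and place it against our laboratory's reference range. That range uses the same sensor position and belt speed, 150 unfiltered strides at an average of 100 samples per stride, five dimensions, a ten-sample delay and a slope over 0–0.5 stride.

Is there any reason to depart from the half-stride slope? There would be if I were applying it across force and centre of pressure signals. Their log divergence curves stop rising quickly at quite different times: around 0.5–0.75 stride for vertical force, 1.5–2 strides for side-to-side pressure position, and later for fore-aft. Their periods do not predict this, so a shared window catches unlike portions, and I would consider fitting from 10% to 90% of each rise.

But the plates here only supply timestamps. I have one trunk signal, and I need the same quantity that the reference range describes. Changing the window would spoil that comparison, so I will follow the existing recipe.

1. I will check the recordings for gaps and missed heel strikes, then take 150 consecutive strides of steady walking from each.
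2. I will leave the acceleration unfiltered and spline-resample each segment to 15,000 points.
3. I will build five-dimensional vectors from the acceleration at samples i, i + 10, i + 20, i + 30 and i + 40.
4. For each vector, I will find its nearest neighbour in a different gait cycle and follow the Euclidean distance between the two forward in time.
5. At each lag, I will average the natural logarithms of those distances over all pairs. Dividing the lag by 100 gives time in strides.
6. I will fit a least-squares line from 0 to 0.5 stride and look at the plot for processing errors, as I would with any fit. Its slope is the exponent per stride.
7. I will list each person's value beside the reference range, together with the belt speed and processing settings.

That gives the comparison I was asked for, and I can start the batch today.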